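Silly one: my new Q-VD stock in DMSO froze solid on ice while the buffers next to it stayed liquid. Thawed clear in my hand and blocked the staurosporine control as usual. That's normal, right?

Yes, that's completely normal. DMSO freezes at about 18.5 °C, so it goes solid on ice, in the fridge and sometimes on a chilly bench, while aqueous buffers stay liquid at 0 °C. Your stock thawed clear and blocked staurosporine, so carry on using it.

Keep the working tube at room temperature while you set up, and store the rest in small, tightly capped aliquots at -20 °C. Let each one warm fully before opening, since DMSO draws in moisture, then vortex and spin briefly. Add it to warm medium with prompt mixing to keep the Q-VD in solution.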